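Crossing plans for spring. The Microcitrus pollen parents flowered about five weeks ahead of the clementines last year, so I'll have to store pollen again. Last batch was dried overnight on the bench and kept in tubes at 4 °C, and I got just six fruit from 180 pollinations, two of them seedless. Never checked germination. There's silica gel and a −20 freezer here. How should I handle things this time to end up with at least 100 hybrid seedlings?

Dry the pollen over silica gel, freeze it at −20 °C, and plan on about 400 pollinations. Damp pollen dying in the fridge is the likeliest cause of last year's result, although this wide cross may also set poorly.

1. Collect flowers at the balloon stage. Spread the anthers on paper at 20 to 25 °C until they split, usually overnight, then give them about 24 hours in a sealed box with fresh silica gel.
2. Pack one day's supply per tube and freeze the tubes in an airtight jar with more gel. Let each reach room temperature before opening to avoid condensation.
3. Test germination fresh, after a few days frozen while you can still collect more, and before crossing. Rehydrate in a humid box for 30 to 60 minutes, then incubate overnight at 25 °C on 1% agar with 10 to 20% sucrose and 100 mg/L boric acid. Include fresh, fertile citrus pollen if available. I'd be happy with 20% germination and look for another batch or parent below 5%.
4. Choose large clementine buds about to open on leafy shoots, and thin their neighbours. Emasculate, coat the sticky stigma generously, bag and tag. Spread crosses over several trees and pollen parents, and water steadily through fruit drop.
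5. Pollinate another 20 to 30 flowers with fresh, compatible citrus pollen. Poor set there points to the trees or weather. If only the Microcitrus crosses fail despite good germination, suspect the cross.
6. Sow seed promptly without drying it. Clementine is monoembryonic, so essentially every seedling should be a hybrid.

As planning assumptions, 15% set, three seeds per fruit and 70% emergence would give about 125 seedlings. Last year's rate would leave you far short, so do more if flowers allow.

For insurance, bring potted clementines into a warm greenhouse after winter cooling to overlap with fresh pollen. If seeds form but shrivel, try embryo rescue about three to four months after pollination.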